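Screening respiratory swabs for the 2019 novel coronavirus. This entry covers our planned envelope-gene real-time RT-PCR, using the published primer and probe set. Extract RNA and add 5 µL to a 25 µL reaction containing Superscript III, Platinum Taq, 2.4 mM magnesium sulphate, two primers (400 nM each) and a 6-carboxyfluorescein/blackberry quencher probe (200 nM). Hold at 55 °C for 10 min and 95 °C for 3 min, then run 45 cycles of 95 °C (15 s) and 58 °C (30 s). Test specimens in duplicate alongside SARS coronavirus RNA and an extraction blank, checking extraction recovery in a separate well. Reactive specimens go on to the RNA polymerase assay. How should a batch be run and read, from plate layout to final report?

Forty-five cycles gives primers and probe ample opportunity to interact, raising the question of signal without template. Ordinary primer dimers are invisible here, because fluorescence depends on probe binding and cleavage. An artefact would have to involve the probe itself, which is unlikely and would also appear in blanks. The assay can run as written.

Prepare master mix in a clean area. Load specimen duplicates and their recovery wells, intersperse extraction blanks and water controls, and add SARS RNA last, away from specimens. Read FAM at 58 °C. Accept the batch when negative controls stay flat and the positive control falls within its expected Ct range.

Report two flat wells with satisfactory recovery as "RNA not detected". If recovery fails in a negative specimen, re-extract. Two sigmoidal curves are reactive; repeat discordant or very late results from a fresh extract. Send reactive specimens to the polymerase assay, reporting "2019 novel coronavirus RNA detected" if confirmed. Otherwise, report "inconclusive" and request another swab.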